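# Interpreting a failed Leishmania rescue in sand flies

In *Leishmania major* lacking the cDNA16 locus, HASPB or SHERP restored alone, at the native locus with native untranslated regions, shows normal protein regulation in culture. In sand flies, each makes transcript (below wild-type levels for HASPB), yet neither shows protein by immunofluorescence 12 days after the blood meal or restores efficient metacyclic production. The intact locus restores both proteins and development.

Culture protein and fly transcript can therefore overstate protein expression in the fly, making a failed rescue look like proof that the gene is insufficient. Why the protein is missing is unknown. The construct may fail in the fly, or the parasites may stall before becoming metacyclics, the promastigotes that normally show these proteins.

Validate protein in gut-derived cells. Culture in 5% sucrose does not reproduce the loss, nor does midgut homogenate for HASPB. Use the intact locus as your rescue control, since a version reassembled from separate constructs can fail to rescue.

For a workable preparation, feed flies 10^6 early log-phase promastigotes per ml of heat-inactivated rabbit blood and keep them at 26°C. Fix day 12 midgut smears in 100% methanol, permeabilize with 0.2% Triton X-100 in PBS, block, and apply primary and fluorescent secondary antibodies. Count cells as metacyclic when the body is under 14 μm and the flagellum is at least twice the body length.

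Stain single-gene, wild-type, deletion and intact-locus smears together, noting cell stages.

- If controls fail, fix the assay.
- If protein is normal but only the intact locus rescues, call the gene insufficient alone.
- If the expressing stage is common but unstained, try another construct first.
- If protein is undetectable and that stage is scarce, report sufficiency as unresolved.

This mismatch is known for these two proteins in the Friedlin V1 strain. Whether it occurs earlier in infection, at other loci or in other trypanosomatid species is not established. Culture validation remains appropriate when you score the phenotype under those same culture conditions.

If you cannot stain gut-derived cells, report that the construct did not rescue and leave the gene's sufficiency open.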